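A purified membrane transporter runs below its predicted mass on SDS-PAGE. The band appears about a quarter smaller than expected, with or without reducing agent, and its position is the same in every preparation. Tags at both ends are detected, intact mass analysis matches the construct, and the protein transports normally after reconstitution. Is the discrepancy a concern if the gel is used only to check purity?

No, this is normal for a membrane transporter, and the gel is fine for checking purity. Hydrophobic helical proteins often run at about 70 to 85% of their true mass, because they bind SDS differently from soluble markers and may stay partly folded. Your intact mass and both terminal tags rule out truncation, and normal transport shows that the preparation is functional.

A few habits will keep the gels easy to interpret:

- Incubate samples in loading buffer at room temperature or 37°C for 10 to 20 minutes, since boiling often aggregates membrane proteins.
- Load about 1 µg and 5 to 10 µg in neighbouring Coomassie lanes, so that you see both a sharp main band and minor contaminants.
- Keep an aliquot of the mass-verified preparation as a reference, since apparent size can shift with gel percentage and buffer system.

Give the apparent and measured masses in the figure legend, and carry on as you are.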